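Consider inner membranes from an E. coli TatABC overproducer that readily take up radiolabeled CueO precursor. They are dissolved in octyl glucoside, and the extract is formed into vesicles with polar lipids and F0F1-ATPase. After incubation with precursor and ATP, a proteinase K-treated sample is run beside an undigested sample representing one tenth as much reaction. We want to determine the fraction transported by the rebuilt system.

Most people would assay these vesicles directly and measure the mature band. That band requires recruitment, translocation and cleavage in succession, and two of those events are compromised.

Recruitment appears to depend on the glycolipid MPIase, which is poorly recovered even from active membranes. Transport therefore stays near zero until purified MPIase is restored. The target is about 5% of phospholipid, with equal dioleoylglycerol to stabilize the proton motive force.

If donor liposomes contribute a fraction f of all phospholipid and carry additive at level d, fusion gives f × d. Mixing proteoliposomes and donors 4:1 makes f = 0.2, so d = 5%/0.2 = 25% for each additive. Fuse by three cycles of freezing, thawing and sonication, then extrude at 0.4 µm.

Cleavage may still fail, probably because leader peptidase is diluted. With protected precursor P, protected mature protein M and input signal I, the transported fraction is thus (P + M)/(10 × I).

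Few substrates have been examined, so confirm that protection vanishes with MPIase-free donors or a protonophore.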